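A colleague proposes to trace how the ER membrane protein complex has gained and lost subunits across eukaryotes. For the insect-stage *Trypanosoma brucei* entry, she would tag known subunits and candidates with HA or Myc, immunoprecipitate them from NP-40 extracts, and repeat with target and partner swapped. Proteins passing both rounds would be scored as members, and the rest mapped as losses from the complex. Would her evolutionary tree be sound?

Swapping target and partner is the customary confirmation, but bona fide subunits of this trypanosome complex often pass just one round. Her tree would risk showing false losses. Reports from different labs conflict, so she should check both rounds on known subunits.

She should lead with native gels, which resolve whole complexes, using 1.5% digitonin extracts and untagged controls. An absent band calls for less detergent before any retagging or exclusion. She should score as members all proteins that reliably travel with the complex and specifically co-precipitate in either round, then build the tree.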